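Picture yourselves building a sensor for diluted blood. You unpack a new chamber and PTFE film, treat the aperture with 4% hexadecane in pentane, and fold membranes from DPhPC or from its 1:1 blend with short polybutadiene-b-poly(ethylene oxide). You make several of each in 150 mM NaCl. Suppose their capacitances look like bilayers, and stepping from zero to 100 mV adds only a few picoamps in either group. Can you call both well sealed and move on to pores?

Ask yourselves when a common preparation would be unfair to one of these membranes. That happens when the aperture oil contains silicone. Pure DPhPC tolerates it, but the hybrid has been described as leaking, so you could mistake a poor choice of oil for a poor membrane. The evidence there is qualitative and covers one short copolymer.

Now look at what went onto your aperture. It was hexadecane alone, once the pentane evaporated, and new equipment carries no oil from earlier experiments. Hexadecane suits both compositions. You can take these readings at face value, and you have no need to compare oils.

So do the ordinary calculation. Subtract the steady current at zero from the steady current at 100 mV, and divide by the voltage. A few picoamps gives a few hundredths of a nanosiemens, comfortably inside our rough limit of 0.1 nS. The capacitance has already told you that you aren't measuring an oil plug. Yes, both are well sealed. Add your pores, and measure their conductance in each membrane.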